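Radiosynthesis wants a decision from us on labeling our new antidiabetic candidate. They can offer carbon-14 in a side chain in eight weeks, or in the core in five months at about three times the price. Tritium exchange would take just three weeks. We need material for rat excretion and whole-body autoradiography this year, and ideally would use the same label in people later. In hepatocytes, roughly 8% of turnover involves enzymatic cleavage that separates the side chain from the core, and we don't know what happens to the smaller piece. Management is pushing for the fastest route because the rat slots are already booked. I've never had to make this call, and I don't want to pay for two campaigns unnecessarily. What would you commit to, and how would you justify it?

I would commit to carbon-14 in the core, order it now and try to move the rat slots. It is the option most likely to serve both the rat and human studies, provided five months still leaves time to dose this year.

I'd justify it to management this way:

1. The cleavage makes label position matter. Assuming the side chain is the smaller piece, labeling it would leave the larger, probably more drug-like fragment invisible. The 8% seen in hepatocytes could also be higher in vivo.
2. A side-chain label could mislead you. Small fragments can be exhaled as carbon dioxide or incorporated into natural constituents, giving poor recovery or persistent tissue radioactivity that complicates human dosimetry.
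3. Tritium is unlikely to be your only campaign. Exchange labels can be lost as tritiated water, and you would probably still want carbon-14 for people.
4. Buying the side-chain label and then needing the core costs about four times the side-chain price, plus repeat studies, compared with three times now.

Before signing, have radiosynthesis and your metabolism colleagues confirm that the proposed carbon is metabolically stable. Ask for enough material or labeled intermediate to cover the clinical batch, and agree on documentation and storage now, since it will probably need repurification and release for human use.

The core label won't follow the smaller piece, so use the wait to look for it by LC-MS in hepatocytes and in plasma and urine from rats given unlabeled drug. I'd add a side-chain campaign only if that fragment proves substantial, persistent or structurally concerning.

If the slots cannot move and a project decision needs the data, use tritium as a bridge while the core synthesis runs. First check label stability in hepatocytes, then count study samples wet and dried, and confirm that the imaging lab can handle tritium. Otherwise, offer the slots to another project, as rebooking usually costs less than repeating the studies.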